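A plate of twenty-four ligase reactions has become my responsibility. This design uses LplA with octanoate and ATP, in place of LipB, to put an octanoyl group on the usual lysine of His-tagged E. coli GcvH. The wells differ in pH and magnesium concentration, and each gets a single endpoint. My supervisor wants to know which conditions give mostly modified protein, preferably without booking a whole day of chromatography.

The enzyme differs, but the product is the same octanoyl-GcvH, which runs ahead of apo on 12% SDS-PAGE. Dismissing that gel over a mere 126 Da would be a mistake, because mass poorly predicts this small acidic protein's mobility. A 12% native gel would give a less distinct pair. I will stop every well with SDS loading buffer, to 1×, and give each gel a no-ligase lane and an apo-plus-product lane. Once that mixture resolves, I can shortlist wells dominated by the lower GcvH band and have one checked by intact mass.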